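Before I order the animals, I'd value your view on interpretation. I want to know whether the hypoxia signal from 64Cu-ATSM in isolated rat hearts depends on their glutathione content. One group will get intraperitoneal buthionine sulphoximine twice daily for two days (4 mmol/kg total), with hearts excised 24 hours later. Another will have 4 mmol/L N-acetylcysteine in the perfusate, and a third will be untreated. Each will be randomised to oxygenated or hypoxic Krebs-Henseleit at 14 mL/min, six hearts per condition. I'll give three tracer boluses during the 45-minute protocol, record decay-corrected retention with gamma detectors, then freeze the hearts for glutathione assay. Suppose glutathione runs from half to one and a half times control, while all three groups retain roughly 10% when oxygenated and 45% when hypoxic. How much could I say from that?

Let's follow the tracer into a myocyte. It crosses the membrane, is reduced, and either gets reoxidised and leaves or loses its copper and stays. Even with glutathione halved, it meets roughly millimolar thiol, vastly exceeding its own concentration. A trapping rate proportional to glutathione should still change over our threefold range, but a small thiol requirement would remain satisfied.

Is the cell still in the state we intended? It has had a day to recover from buthionine sulphoximine, but enzyme inhibition is long-lasting and cardiac glutathione turns over slowly. N-acetylcysteine keeps arriving throughout perfusion, and our final assay confirms that the groups differ.

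Might the drugs also change how hard the cell contracts or how much it relies on glycolysis? They could, but to hide a real dependence, two different drugs would each have to cancel it almost exactly, in opposite directions. That is unlikely, especially with flow fixed and oxygen supply set by our buffer.

So we could say that retention and hypoxia selectivity in these hearts are largely insensitive to glutathione between half and one and a half times normal, with confidence intervals bounding any smaller effect. We couldn't say that glutathione plays no part, or extrapolate to near-total depletion. The design answers your question, so we can order the animals.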